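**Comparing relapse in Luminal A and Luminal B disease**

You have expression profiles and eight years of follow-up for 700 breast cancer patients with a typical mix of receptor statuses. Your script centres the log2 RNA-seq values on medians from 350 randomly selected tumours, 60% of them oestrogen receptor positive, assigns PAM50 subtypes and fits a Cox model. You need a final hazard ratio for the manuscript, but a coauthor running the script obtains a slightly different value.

**Likely cause.** The two models contain different patients in each group. Many tumours are nearly tied between centroids, so even large, receptor-matched random references can disagree on about one call in twenty. Fixing the seed merely preserves one arbitrary draw.

**Remedy.** Settle the labels before modelling relapse. Take the existing calls for all 700 patients, including the non-luminal ones, and find each gene's mean log2 expression per subtype. Then calculate:

reference = (sum of the K subtype means) / K.

Do not weight by group size, and exclude Normal-like from the average if it is sparse. Subtract this reference from the original log2 data and give each tumour the centroid with the highest Spearman correlation.

**Verification.** Repeat the whole procedure with about ten seeds. Pairs of runs should differ on roughly one call in a hundred. Fit the Cox model for each run and report the spread, noting patients who switch or remain nearly tied. Do not assume the survival curves will separate further, as evidence for improved prognosis is limited and retrospective.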